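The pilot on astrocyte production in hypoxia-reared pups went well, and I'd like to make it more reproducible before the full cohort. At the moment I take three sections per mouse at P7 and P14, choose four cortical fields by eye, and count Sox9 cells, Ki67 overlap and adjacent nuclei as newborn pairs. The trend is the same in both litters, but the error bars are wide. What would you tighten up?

First, I'd stop counting adjacent nuclei as newborn pairs. Sisters can stay together long after dividing, unrelated cells can touch, and hypoxia may change cell packing, so that measure could give a reproducible but misleading result. After that, your best gains are in sampling and litter numbers.

1. Measure production with EdU. A two-hour pulse at P7 or P14 gives the fraction in S phase, while a pulse around P5 to P7 with collection at P14 shows the surviving progeny. A typical pup dose is 10 to 25 mg/kg. Keep time out of the chamber brief and consistent. If you can't add EdU, use the Ki67-positive fraction and total astrocyte number.

2. Replace choosing fields by eye. Take five or six evenly spaced sections through one defined region, with a random start, and image strips from pia to white matter or a randomly placed grid. This removes selection bias and evens out layer differences.

3. Count enough cells. At 5% Ki67 positivity, 200 astrocytes give only ten positives, so aim for 500 to 1,000 per mouse. P14 will be noisier because division is rare by then.

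4. Confirm identity with Aldh1l1, or exclude Sox10-positive cells, since Sox9 can also mark oligodendrocyte precursors at these ages.

5. Score blind through z-stacks with fixed thresholds, staining both groups together. Have someone rescore about a tenth.

6. Measure cortical thickness or volume, because hypoxia can reduce growth and raise density without adding cells. Use an optical fractionator if total number is your main claim.

7. Add litters before adding pups. Hypoxia is applied to the whole cage, so average per mouse and include litter as a random effect. I'd budget for roughly five or six litters per condition, with standardised litter size, both sexes and recorded weights.

Before committing, recount a few pilot brains this way. If the error bars shrink substantially, sampling was the problem. If mice still differ widely, put the effort into more litters.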